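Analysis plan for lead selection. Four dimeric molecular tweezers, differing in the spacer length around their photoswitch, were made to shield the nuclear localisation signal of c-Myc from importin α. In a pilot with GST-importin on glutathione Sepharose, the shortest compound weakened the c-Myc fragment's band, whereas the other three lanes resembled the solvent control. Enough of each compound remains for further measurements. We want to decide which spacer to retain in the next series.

Declaring the short spacer the winner could mistake low resin binding for high potency. Linked tweezers of this kind can adsorb to glutathione Sepharose and mask their own inhibition, so all four remain candidates. We will disregard the pilot lane of any compound that leaves bait-free beads yellow or makes them retain the fragment.

Selection will rest on bead-free anisotropy titrations. A Cy5-labelled signal peptide, at 50 nM, will first be incubated with solvent or 20 µM compound, with E and Z isomers tested separately. Importin will then be raised stepwise towards saturation while peptide and compound levels stay fixed. We will use this order, with uniform timing, because adding tweezers to an established tight complex can show no effect.

The endpoint is the fold increase in apparent KD over solvent, from quadratic binding fits. We will retain the spacer with the greatest reproducible increase, after checking intensity, free-dye behaviour and aggregation. Fine rankings from this assay are poorly established, so if replicate confidence intervals do not separate two spacers, both will go forward.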